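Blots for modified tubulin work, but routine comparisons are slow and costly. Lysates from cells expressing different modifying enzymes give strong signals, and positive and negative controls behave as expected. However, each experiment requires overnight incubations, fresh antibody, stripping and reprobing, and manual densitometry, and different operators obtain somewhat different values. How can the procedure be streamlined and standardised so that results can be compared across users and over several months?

I'd switch to two-colour fluorescent westerns with a common reference lysate on every gel. Reading modified and total tubulin together eliminates stripping, and the reference makes results comparable between operators and dates.

- Prepare enough pooled positive lysate for a year and store single-use aliquots at −80 °C, along with a negative control. Run the reference in duplicate.
- Establish the linear range once for each antibody using twofold dilutions, roughly 1 to 20 µg of lysate. Tubulin saturates easily, which is a likely source of your operator differences.
- Pair antibodies from different hosts, such as rabbit polyE with mouse DM1A, and use cross-adsorbed 680 and 800 nm secondaries. Check once that each gives the same signal alone and combined.
- Try primaries for one hour at room temperature and secondaries for 45 minutes. With strong signals, this will probably replace the overnight step.
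- Save antibody by testing two- and fourfold greater dilutions in sealed bags, and reserve a single lot. Repeatedly reusing diluted antibody introduces drift.
- Fix the gel type, transfer programme and scan settings, and use one analysis template with the same background subtraction. Divide modified by total tubulin, then by the same ratio for the reference.

Before switching, have two people run the same six lysates on three days, aiming for a coefficient of variation below about 15 to 20%. Have them analyse each other's images too, which separates handling differences from densitometry differences. Then chart a second, moderately modified control over time to catch drift, and overlap old and new batches whenever antibody or reference changes.

If you lack a fluorescence imager, use a total protein stain followed by digitally captured chemiluminescence. For dozens of samples a week, dot blots are cheaper and faster once validated against westerns, although they cannot separate α-tubulin, β-tubulin and other modified proteins. Automated capillary immunoassays reduce handling further, but consumables are expensive.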